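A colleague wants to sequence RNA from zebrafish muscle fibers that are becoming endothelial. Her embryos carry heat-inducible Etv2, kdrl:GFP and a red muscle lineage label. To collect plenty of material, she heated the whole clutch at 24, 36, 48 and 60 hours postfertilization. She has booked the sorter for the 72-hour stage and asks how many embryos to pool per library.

Those four shocks will probably leave almost nothing to sort. Etv2 normally acts briefly, and repeated induction can erase even its target reporter's response. Expect robust ectopic kdrl:GFP after one shock and essentially none after four given 12 hours apart. The evidence is qualitative, so image fresh siblings at 72 hours after one, two or four shocks starting at 24, including heated controls without inducible Etv2. Size the pools from the best healthy group. Cultured human cells can convert under days of continuous ETV2, so there, also test that schedule with and without withdrawal.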